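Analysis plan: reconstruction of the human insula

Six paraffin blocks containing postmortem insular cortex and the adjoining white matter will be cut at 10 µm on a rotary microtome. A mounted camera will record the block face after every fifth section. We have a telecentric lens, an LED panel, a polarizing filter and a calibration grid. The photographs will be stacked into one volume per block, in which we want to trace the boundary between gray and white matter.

We will light each block a few degrees away from Brewster's angle, keeping the polarizer on. Face-on photographs would include tissue buried in the translucent wax. Exact Brewster illumination isolates the surface, but its anatomy is faint and dominated by knife marks.

Camera and panel will start on opposite sides at arctan(n) from the face normal, where n is the refractive index, giving about 57°. The polarizer will pass s-polarized light. With both tissue classes exposed, we will raise only the panel, aim it down at the block, and photograph several offsets on that face. Weak anatomy under heavy stripes calls for more offset, whereas visible buried tissue calls for less. We will lock the position with the best contrast and negligible show-through, accepting some stripes. Support for this adjustment is qualitative, and no universal offset exists.

Gray and white matter will be identified anatomically before thresholding, because moving the light can reverse their brightness order. After grid correction and stripe filtering, we will inspect orthogonal views for depth smearing and check boundaries against stained sections.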